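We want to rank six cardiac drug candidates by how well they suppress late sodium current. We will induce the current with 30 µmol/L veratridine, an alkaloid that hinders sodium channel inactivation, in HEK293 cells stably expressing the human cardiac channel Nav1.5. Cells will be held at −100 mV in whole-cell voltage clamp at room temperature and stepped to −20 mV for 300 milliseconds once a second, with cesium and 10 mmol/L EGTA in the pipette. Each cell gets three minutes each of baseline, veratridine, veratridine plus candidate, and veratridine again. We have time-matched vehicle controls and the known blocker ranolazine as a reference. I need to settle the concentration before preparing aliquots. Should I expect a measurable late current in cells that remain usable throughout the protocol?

Veratridine binds preferentially to open sodium channels, so its effect builds as you pulse. At one step per second, three minutes provides 180 openings, which should bring it close to a steady level before the candidate arrives. A concentration of 30 µmol/L is within the usual effective range for Nav1.5. Stable lines typically give peak currents of several nanoamperes, so even a few percent persisting would give tens to hundreds of picoamperes, comfortably above noise.

That current also carries sodium into a small cell. Taking 300 pA for 300 milliseconds gives 90 picocoulombs, or about one femtomole per pulse. In a two-picolitre cell, that adds roughly 0.5 mmol/L each second, with some extra from the tail current. This would be serious in an intact cell, but your pipette exchanges small ions over perhaps ten to twenty seconds. The rise should therefore level off around 5 to 10 mmol/L, trimming the driving force while leaving a strong inward current.

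Could the cells still deteriorate? Veratridine normally injures them through sustained depolarisation and the sodium and calcium overload that follows. Here the clamp sets the voltage, HEK293 cells have little machinery for turning sodium entry into calcium entry, and 10 mmol/L EGTA buffers what does get in. Twelve minutes is an ordinary duration for a whole-cell recording at room temperature.

Channel availability may also drift, since modified channels close slowly and Nav1.5 inactivation shifts negative after break-in. However, 700 milliseconds at −100 mV allows substantial recovery between steps. Your time-matched vehicle controls measure the remaining drift, the return to veratridine alone helps distinguish reversible block from rundown, and ranolazine confirms that suppression is detectable.

Yes, you should expect a measurable late current, and I am fairly confident that most cells with good initial seals will stay usable throughout. Prepare your aliquots for 30 µmol/L and run the protocol as planned.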